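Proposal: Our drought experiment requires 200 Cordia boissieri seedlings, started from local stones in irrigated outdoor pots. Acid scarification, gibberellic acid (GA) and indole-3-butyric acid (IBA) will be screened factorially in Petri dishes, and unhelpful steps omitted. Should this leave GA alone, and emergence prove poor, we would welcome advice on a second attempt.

Review: Your options are eliminated under conditions they won't be used in, which penalizes any that work best elsewhere. Enzymologists meet this with caspase-8, whose cutting of the protein gasdermin E looks feeble in routine buffer but improves, inexplicably so far, with mild acidity.

Here the dish probably conceals the value of scarification by retaining GA that irrigation would remove. You would discard a useful step as needless.

Because the order can reverse in draining soil, restore the omitted steps, preferably in the first sowing. Use 95% sulfuric acid for 120 minutes, neutralize and wash, then give 100 mg/L GA for 24 hours and finally 3% IBA powder, drying between stages. Include untreated, single-treatment and acid-plus-GA groups in your pots, and omit nothing before two months of counts.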